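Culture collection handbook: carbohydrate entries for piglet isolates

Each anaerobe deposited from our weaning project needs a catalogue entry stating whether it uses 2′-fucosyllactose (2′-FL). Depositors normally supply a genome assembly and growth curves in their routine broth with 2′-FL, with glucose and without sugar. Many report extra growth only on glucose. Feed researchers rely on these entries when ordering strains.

1. Enter growth-only negatives as "undetermined". One broth can conceal 2′-FL use while supporting good growth on glucose. Evidence for this comes from *Clostridium perfringens*, so other species need their own test.
2. Look for an intact GH95 fucosidase, its signal peptide and a fucosyllactose transporter with its binding protein before preparing more media. GH95 implicates the broth mainly when secretion or transport lets enzyme and sugar meet.
3. Retest with 1% 2′-FL in two media, including yeast-Casitone (YCFA without fatty acids), because repeating one medium repeats its bias. Give each no-sugar, glucose, uninoculated and known-user controls.
4. Follow growth for 48 hours, since strains may lag. Subtract each medium's no-sugar curve area and compare the remainder with replicate scatter.
5. Measure fermentation acids and check residual sugar by thin-layer chromatography against 2′-FL, lactose and fucose. Turbidity can miss consumption, and accumulation of both products shows only cleavage.
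6. Enter "user", with medium and extent, when sugar loss accompanies extra growth or acids. Reserve "use not detected", with conditions, for sugar left intact across media while the known user consumes it.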